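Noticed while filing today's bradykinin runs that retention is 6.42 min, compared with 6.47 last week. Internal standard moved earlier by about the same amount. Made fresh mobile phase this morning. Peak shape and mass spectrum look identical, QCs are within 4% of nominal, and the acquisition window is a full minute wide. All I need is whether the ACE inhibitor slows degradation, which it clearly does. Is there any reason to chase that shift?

No, there is no reason to chase it. A shift of 0.05 min is three seconds, or under 1%, which is normal with fresh mobile phase. The internal standard moved with the bradykinin, the QCs pass and the peak is well inside the window, so your inhibitor result stands.

Note the new mobile phase in the run record and finish filing. I would only look again if retention kept drifting towards the edge of the window or QCs began to fail.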